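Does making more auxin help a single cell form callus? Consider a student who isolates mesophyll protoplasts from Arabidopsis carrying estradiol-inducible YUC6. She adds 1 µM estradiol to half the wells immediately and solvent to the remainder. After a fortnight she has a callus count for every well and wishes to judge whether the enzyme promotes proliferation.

Her solvent wells may already show the effect, because inducible constructs can leak and little enzyme may be needed. She should culture wild type in parallel, giving both genotypes no addition, solvent, and an estradiol series starting near 0.1 µM. The primary test compares their calli per protoplast under each identical treatment, zero included, across three isolations, with blocking and multiplicity correction. Comparisons within the line then locate the optimum. She should also induce separate wells just before divisions start. This can outperform immediate induction, although evidence is limited and she must try both.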